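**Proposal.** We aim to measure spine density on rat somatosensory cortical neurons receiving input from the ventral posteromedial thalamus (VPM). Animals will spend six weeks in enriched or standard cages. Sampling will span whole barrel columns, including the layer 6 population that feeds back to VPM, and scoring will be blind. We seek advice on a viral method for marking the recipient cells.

**Review.** The sample contains both ends of a two-way exchange. Where a marker can be acquired by either sending or receiving, positive cells are ambiguous, and even a great excess of senders doesn't establish which kind predominates.

The natural tool, AAV1-Flpo in VPM, could thus mix feedback neurons into your spine averages. Yet rejecting it because feedback axons are plentiful might sacrifice a workable approach. Injected into rat external globus pallidus at 7 × 10^12 vg/mL, it seems mostly to mark striatal recipients, against a far heavier reverse projection. Why is unknown, and other groups' results are inconsistent, so check VPM directly.

I suggest trying that titer, with a cortical Flp-dependent reporter one week later and perfusion three weeks after that. Include separate animals for anterograde terminal labeling and for 5% FluoroGold at the same VPM site. Terminals should peak in layer 4, with a smaller deep band, while FluoroGold somata should lie mainly in layer 6. Verify that the reporter's capsid transduces both layers, then calculate layer 4/(layer 4 + layer 6) per rat. Adopt the method if viral labeling departs strongly from FluoroGold toward the terminal pattern.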